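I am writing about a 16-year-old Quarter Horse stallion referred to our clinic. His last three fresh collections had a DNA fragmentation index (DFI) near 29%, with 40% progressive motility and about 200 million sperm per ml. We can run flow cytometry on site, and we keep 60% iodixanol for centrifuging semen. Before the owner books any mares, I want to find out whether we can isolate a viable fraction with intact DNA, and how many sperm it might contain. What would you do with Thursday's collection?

The usual approach is to spin semen onto a 20%/40% iodixanol interface, but that retains the very cells you want to lose. Although dead and fragmented sperm are denser than sound ones, they still float on 40%. The useful dividing line is about 30% (1.163 g/ml), so suspend his sperm there and let the populations move in opposite directions.

On Thursday, mix 4 ml of stock with 2 ml of isotonic buffer for your 40% cushion. Reverse those volumes for the 20% overlay. Extend 1 ml of gel-free semen with 1 ml of warm extender, then add 2 ml of stock to bring it to 30%.

Pipette 2 ml of cushion into each of two 15 ml tubes. Gently add 2 ml of the semen suspension, then 2 ml of overlay. Centrifuge at room temperature for 20 minutes at 1,000 × g.

Lift off the top band first, because it is largely abnormal forms, however good its DFI looks. Next, aspirate the 20%/30% boundary, which is your product. Do not let the tip reach the band resting on the cushion.

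Sample that lower band separately afterwards, and test all three against unprocessed semen for DFI, viability, motility and morphology. You want to see much less fragmentation in the middle and an accumulation at the bottom.

To obtain recovery, divide the sperm collected (volume times concentration) by those loaded, which will be about 100 million per tube. With his degree of damage, plan on only around 20 million from each. Such numbers may call for low-dose deep intrauterine insemination. I would skip the option of a 25% overlay, which improves motility at a further cost in cells.

Please tell the owner that experience is confined to a few stallions at one laboratory. Nobody should promise a better pregnancy rate, and processing entire ejaculates or frozen semen remains unvalidated.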